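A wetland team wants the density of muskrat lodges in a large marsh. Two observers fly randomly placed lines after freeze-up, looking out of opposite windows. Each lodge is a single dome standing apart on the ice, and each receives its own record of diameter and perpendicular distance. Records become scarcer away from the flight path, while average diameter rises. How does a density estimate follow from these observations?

Expected records equal objects present multiplied by detection probability, provided an object means the same thing at every distance. That fails when observers divide loose clusters nearby and combine them far away, in which case level totals per distance band would favour a strip count. A lodge recorded singly cannot be regrouped, so this decline reflects real misses.

Fit the usual detection function with diameter as a covariate. Each recorded lodge, with average detection probability p within half-width w, represents 1/p lodges. Lines of total length L cover 2wL, giving D = Σ(1/p)/(2wL), assuming lodges on the line are always seen.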